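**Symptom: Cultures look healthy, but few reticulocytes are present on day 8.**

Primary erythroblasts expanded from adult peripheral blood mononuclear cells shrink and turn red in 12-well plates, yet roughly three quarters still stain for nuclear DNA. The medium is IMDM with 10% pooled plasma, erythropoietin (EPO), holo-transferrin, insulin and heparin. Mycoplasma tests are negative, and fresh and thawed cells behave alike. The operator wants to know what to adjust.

The usual response is to change plasma lots, raise EPO or find new donors, all of which leave the likely cause in place. IMDM itself can curb terminal maturation. Its formulation is far from the makeup of blood, and added plasma does not overcome this. Moving to human plasma-like medium (HPLM) can take day 8 enucleation from around a quarter to upwards of half, with a larger harvest overall.

**Remedy**

1. Make up HPLM with EPO (3 U/mL), holo-transferrin (500 µg/mL) and human serum (2%). Do not go lower on serum, or enucleation will suffer.
2. Leave out insulin and heparin. If you stay with 10% plasma, retain heparin (4 U/mL) so the wells do not clot.
3. If serum must be avoided, replace the cholesterol it provides, or viable counts will drop within three days. Use low-density lipoprotein (10 µg/mL) or cholesterol (2.5 µM) solubilized with methyl-β-cyclodextrin (0.1 mg/mL), allowing for a possible small loss of yield.
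4. Give fresh medium on day 3 and again on day 6. Cells need EPO for just the first three days, but need transferrin and serum through day 6.
5. Harvest near day 8, once counts have plateaued.

**Confirming the cause**

1. Run your old base alongside HPLM for a minimum of three donors, holding supplements, density and feeds constant.
2. Gate CD235a-positive, DRAQ5-negative cells, inspect cytospins, and discount free nuclei below about 7 µm when counting.
3. Compare viable cells × enucleated fraction ÷ input cells. A percentage alone can rise without delivering more reticulocytes.

Until this is done, record the medium and day with every rate and flag the base as a probable constraint.

**Cautions**

Support for this fix is still slim, and its mechanism is unknown. IMDM can perform well over longer protocols. Do not assume that the gain extends to bioreactors, cell lines or the expansion phase, or that the harvested cells deform, bind oxygen and circulate normally.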